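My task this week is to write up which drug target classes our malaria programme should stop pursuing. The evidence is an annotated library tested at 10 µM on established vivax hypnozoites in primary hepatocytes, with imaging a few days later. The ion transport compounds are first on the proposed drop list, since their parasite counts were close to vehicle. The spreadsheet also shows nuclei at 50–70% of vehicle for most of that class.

The missing nuclei are what matter here. These compounds were judged in damaged cultures, where hypnozoites can remain visible even after being harmed, possibly because the host can no longer dispose of them. Their counts cannot rule out the class. Comparing raw hit rates would penalise any class that tends to be toxic at 10 µM, even if it is selective at nanomolar doses.

For each class I will tabulate nontoxic hits, nontoxic misses and undecided compounds. The last group covers anything with about 20% or greater nuclei loss, irrespective of parasite numbers. I will request those at one tenth and one hundredth of the screening dose, then full duplicate curves for any that reduce parasites. A compound supports its class only if it does so reproducibly with hepatocyte numbers unchanged.

Many will turn out to be merely toxic. The explanation for stalled clearance is also unproven, so I will look for counts that dip and then rise as nuclei disappear. Until then, my report will leave ion transport open.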